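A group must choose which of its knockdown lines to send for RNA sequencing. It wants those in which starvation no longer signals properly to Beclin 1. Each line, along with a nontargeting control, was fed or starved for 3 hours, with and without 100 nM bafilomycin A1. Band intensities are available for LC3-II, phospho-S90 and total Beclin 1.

**Which number should decide the shortlist?** Use each line's starved-to-fed ratio of phospho-S90/total Beclin 1, taken without bafilomycin, and compare it with the control's.

**How could treated samples misdirect the sequencing?** Bafilomycin at this exposure itself triggers S90 phosphorylation in fed cells. The raised baseline can make a responsive line look defective.

**What explains that baseline, and how would you check?** Limited evidence implicates reactive oxygen species, because N-acetylcysteine prevents the increase. Give separate fed cultures 5 mM for 1 hour before drug or vehicle, and see whether the induction vanishes.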